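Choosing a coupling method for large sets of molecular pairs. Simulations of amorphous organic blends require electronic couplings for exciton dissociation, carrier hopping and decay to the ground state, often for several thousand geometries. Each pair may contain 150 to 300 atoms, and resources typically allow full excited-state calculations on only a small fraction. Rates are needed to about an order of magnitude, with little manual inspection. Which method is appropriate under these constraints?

Use fragment orbital dimer projection (DIPRO), which needs only ground-state calculations. PBE0 or B3LYP with def2-SVP and Löwdin orthogonalization is a reasonable choice.

Take LUMO–LUMO integrals for electron hopping and donor exciton dissociation, HOMO–HOMO for hole transfer, and donor HOMO to acceptor LUMO for recombination. Include orbitals within about 0.1 to 0.2 eV of the frontier, especially for fullerenes, and skip pairs whose closest contact exceeds about 6 Å.

Benchmark 30 to 50 varied pairs against multistate fragment charge difference with range-separated TDDFT, assessing each process separately. Include the ground state despite its large gap, since local excitations near the charge-transfer states can inflate two-state recombination couplings. This varies by system, so compare both versions on these pairs. Threefold agreement between DIPRO and multistate couplings meets your target, although energy errors may dominate the rates.

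If DFT is too costly, use calibrated xTB or DFTB projection. Reserve further TDDFT for pairs whose excitons involve several orbital transitions.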